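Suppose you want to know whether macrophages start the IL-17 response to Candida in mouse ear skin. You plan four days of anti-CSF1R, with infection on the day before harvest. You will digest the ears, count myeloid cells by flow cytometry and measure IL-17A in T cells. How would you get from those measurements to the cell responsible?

Each count comes from drawing a gate around cells that share markers, so it adds together the residents that survived and the newcomers that arrived. And the antibody acts on a receptor that macrophages share with other cells.

In the acutely Candida-infected mouse tongue, four days of this blockade depletes Langerin⁺ dendritic cells and leaves no clear dent in the Langerin⁻ macrophage-like total. Skin has its own populations, so we need a fresh census before calling anything macrophage depletion.

Count cells per ear, keeping Langerin⁺ cells apart from Langerin⁻ ones, and make sure you include dermal macrophages that lie outside the CD11c⁺MHCII⁺ gate. Divide the macrophage-like cells into Ly6C⁻CCR2⁻ presumed residents and Ly6C⁺CCR2⁺ recruits. Compare each population with infected, isotype-treated ears. Because newcomers can lose those markers, run treated and untreated uninfected mice as well.

Now let the counts choose your next experiment. If only resident macrophages fall, pursue them first. If only Langerin⁺ cells fall, the antibody worked, and you test their role with a Langerin-specific method. If both fall, target each separately before naming either.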